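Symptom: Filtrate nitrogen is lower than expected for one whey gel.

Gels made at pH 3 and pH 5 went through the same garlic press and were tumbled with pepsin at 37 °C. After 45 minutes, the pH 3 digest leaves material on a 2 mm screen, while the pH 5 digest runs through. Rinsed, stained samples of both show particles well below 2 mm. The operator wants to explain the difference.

Likely cause: Sticky pH 3 mince can form clumps that withstand tumbling and lodge on the screen. Rinsing and staining separate them, so the pictures understate their size.

Action: Gently empty a parallel tube into a dish and photograph it at once in its own fluid. Count whatever moves together on tilting as one object, with watershed splitting off. Report the area share in objects wider than 2 mm, then disperse and rephotograph. Large objects falling into small fragments point to clumping. This check is unvalidated, so try it alongside the nonsticky gel.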